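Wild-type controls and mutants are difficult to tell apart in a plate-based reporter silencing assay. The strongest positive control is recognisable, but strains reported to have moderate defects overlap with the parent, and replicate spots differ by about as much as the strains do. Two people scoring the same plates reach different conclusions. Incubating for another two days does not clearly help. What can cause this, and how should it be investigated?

The likeliest cause is that the assay has too little range under your conditions, so moderate defects disappear into ordinary spotting variation. Recognising the strongest control shows only that you can detect near-complete loss of silencing, and longer incubation rarely helps because the spots saturate.

I'd suspect the medium first. For an ade6+ colour reporter, too much adenine makes everything pale, and yeast extract lots vary, so try defined medium with 5, 10 and 20 mg/L adenine. Include plates with no adenine too, since for pericentromeric ade6+ in fission yeast, growth can be a more specific sign of a moderate defect than pink colour. For a ura4+ or URA3 reporter, try 0.5, 1 and 1.5 g/L 5-FOA, alongside plates lacking uracil and nonselective plates.

Next comes uneven inoculum. Grow cultures to mid-log phase without selecting for the reporter, match them to an OD600 of about 0.5, and spot 3 to 5 microlitres of fivefold dilutions on evenly poured, dry plates. Keep the temperature constant, usually 30°C, and avoid the edges.

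The strains themselves may also vary, because silencing states can be inherited and stocks can be mixed or acquire suppressors. Restreak from the freezer, confirm the genotypes and test three independent colonies each. Check that the published defects used your reporter at the same insertion site, since moderate effects are often specific to a site.

One experiment should separate these causes. Spot the parent, the strong control and two moderate mutants across the media series, with three cultures each and duplicate spots. Disagreement between duplicates points to spotting or plates, disagreement between cultures points to the clones or their growth state, and tight but overlapping replicates point to limited range. Photograph daily under fixed lighting and have both people score coded images against the same reference pictures, or measure them in ImageJ.

If spots remain ambiguous, spread about 200 cells per plate and count colour classes or the fraction growing on selection, which reveals variegation that spots hide. The fallback is RT-qPCR of the reporter, which will also show whether the moderate mutants are derepressed at all in your background.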